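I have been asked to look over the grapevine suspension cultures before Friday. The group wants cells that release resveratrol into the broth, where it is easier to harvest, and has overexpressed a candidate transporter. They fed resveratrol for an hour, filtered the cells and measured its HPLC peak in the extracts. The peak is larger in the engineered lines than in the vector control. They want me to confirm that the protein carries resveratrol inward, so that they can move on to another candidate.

Before I agree, I need to know how much of the resveratrol in those cells is still resveratrol. Grape cells glucosylate it to piceid, which elutes elsewhere. If most is stored that way, an exporter could drain the store while leaving the small free peak higher, and we would discard the very protein we want. This reversal can happen with a coumarin, although its cause and frequency are unsettled, so I will have to test our case.

I will start with LC-MS of fed and unfed control cells, looking for gains of 162.053 Da per hexose and allowing for isomers. The unfed sample matters because grape makes its own stilbenes. If conversion is negligible, resveratrol in cells and broth will be enough.

Otherwise I will repeat the feeding at matched cell density, with any induction identical, then filter and freeze both fractions at once. I will extract the cells in acidified methanol and quantify resveratrol and its conjugates in extract and broth, using piceid to calibrate the glucosides.

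The answer rests on the sums. In moles per flask, corrected for background, C is parent plus conjugates in the cells and M is the same total in the broth. The retained fraction is C/(C + M). If it falls below the control while the broth gains compound, I have support for net export, however tall the free peak is. The opposite pattern supports import. If only the free-to-conjugate ratio moves, I will suspect metabolism or compartmentation.

Resveratrol also oxidises, so I must compare recovery, (C + M)/amount added, between lines. Unequal losses could pass for transport.

Afterwards I will compare the protein's enrichment in plasma membranes over microsomes with that of H⁺-ATPase, since weaker enrichment would suggest an internal pool. Silenced plants, if obtainable, should secrete less and store more conjugates if it exports. Identifying the form it carries would take a cell-free assay.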